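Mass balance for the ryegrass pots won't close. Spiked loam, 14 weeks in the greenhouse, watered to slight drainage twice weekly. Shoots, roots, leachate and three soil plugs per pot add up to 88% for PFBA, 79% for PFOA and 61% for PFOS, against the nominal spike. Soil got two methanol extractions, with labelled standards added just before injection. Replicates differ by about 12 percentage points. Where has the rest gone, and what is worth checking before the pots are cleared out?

My best bet is that much of it is still in the soil. The shortfall grows with sorption strength, and standards added just before injection don't correct for extraction losses. I would check these in order.

1. Test for incomplete extraction. Re-extract the soil residues two or three times with methanol containing about 1% ammonium hydroxide, sonicating for 30 minutes each time. Substantial extra PFOS confirms it. Also run fresh soil and plant portions with labelled standards added before extraction to correct for workup losses.

2. The plugs may be unrepresentative, as your scatter suggests, because watering redistributes the spike. Section two or three whole pots by depth, then weigh, homogenise and subsample each layer, correcting for moisture.

3. The starting dose may have been below nominal. Analyse any archived day zero soil and the spiking solution, and use the measured starting mass as your denominator.

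4. Smaller amounts may be on the pots, mesh, saucers and bottles, or in root washings. Rinse the hardware with methanol and analyse the rinses separately.

Before clearing out, record each pot's total soil mass, freeze the soil and keep the empty pots. If a gap remains, report it as unaccounted for, bearing in mind that 70 to 130% is commonly accepted. Degradation and volatilisation are not credible sinks here.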